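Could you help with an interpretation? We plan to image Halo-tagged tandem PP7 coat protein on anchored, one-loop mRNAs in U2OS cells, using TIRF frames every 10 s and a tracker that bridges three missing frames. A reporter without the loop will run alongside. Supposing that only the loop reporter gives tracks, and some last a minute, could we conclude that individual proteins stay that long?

Nonspecific sticking would be most people's concern, but your loopless control addresses it. The weakness is that you infer continuity from separated observations. A state that is lost and restored between looks appears never to have changed.

Gene induction offers an example. Some transcripts are suppressed by a protein synthesis inhibitor and then catch up, probably through stress signalling and lost feedback, so a late sample wrongly shows them as unaffected.

Your equivalent of catching up is a fresh protein landing on the vacated loop. The tracker would join the visitors together and overestimate dwell.

So no, you could not. Despite its nanomolar affinity in vitro, this protein averages only about 3.6 s on one loop in U2OS cells, and the same loop is visited repeatedly. Label sparsely with about 1 nM ligand, take 100 ms exposures every 0.3 s, and keep bridging minimal. Treat each disappearance as a departure once you have confirmed that dwell hardly depends on laser power and falls with a weaker loop.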